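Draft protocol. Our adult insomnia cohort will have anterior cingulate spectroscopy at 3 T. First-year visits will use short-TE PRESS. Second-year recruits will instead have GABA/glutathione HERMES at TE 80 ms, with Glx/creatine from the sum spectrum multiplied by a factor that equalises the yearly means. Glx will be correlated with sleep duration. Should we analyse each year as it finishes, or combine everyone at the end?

Comments. Combining assumes that two methods differ only in scale. Matching averages cannot correct errors that vary from person to person, and these tend to weaken correlations. Here the second year could dilute a real link with sleep, or introduce one through spectral quality.

Even with all transients and no subtraction, adult sum-spectrum Glx can be more variable than the GABA difference estimate and depend on linewidth, possibly through peak overlap. Neither reliably ranks participants like PRESS, so no multiplier makes them interchangeable. Evidence from other labs is mixed, which makes a local check necessary.

1. Keep same-voxel short-TE PRESS in both years, and combine only those values.
2. Compare the three measures' coefficients of variation and linewidth correlations before unblinding.
3. Require a consistency intraclass correlation with PRESS above about 0.75 before any future substitution.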